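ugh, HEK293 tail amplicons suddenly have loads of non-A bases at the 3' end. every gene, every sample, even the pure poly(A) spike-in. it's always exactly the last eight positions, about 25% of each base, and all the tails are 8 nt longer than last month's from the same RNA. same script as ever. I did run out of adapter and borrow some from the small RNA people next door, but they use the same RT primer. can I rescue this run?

Yes, almost certainly. The borrowed adapter very likely has eight random bases at its 5' end, which small RNA labs use as a UMI or to reduce ligation bias. They sit between the tail and the constant adapter sequence, so your RT primer still works, but your script leaves them behind and counts them as tail. That explains the even base mix, the extra 8 nt and the spike-in.

Ask next door for the oligo order sheet and look for eight Ns at the ligating end. Check that the constant region matches yours too. Then go back to the raw reads, remove the constant adapter, and move the eight adjacent bases into the read name, for example with UMI-tools. In sense reads, they are the last eight bases after adapter removal. In reads starting from the adapter side, they come just before the T run. Only clip a read's 3' end if the adapter was actually found there, and do it before quality or poly(A) trimming, or you will remove real tail. Trim by position, because a quarter of the random bases are A.

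Afterwards, the spike-in should be back to its usual non-A background and the lengths should line up with last month's. Real terminal U or G additions will still be there, immediately inside the bases you removed. Compare their frequencies between the two runs of the same RNA before pooling data, since randomised ends can change which molecules ligate well. If they differ, make your comparisons within each run.

You may even want to keep this adapter, as the random bases let you identify PCR duplicates. Deduplicate within each gene, bearing in mind that eight bases give only 65,536 combinations and abundant targets can saturate them. For the comparison with last month, leave duplicates in so that both runs are treated alike.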